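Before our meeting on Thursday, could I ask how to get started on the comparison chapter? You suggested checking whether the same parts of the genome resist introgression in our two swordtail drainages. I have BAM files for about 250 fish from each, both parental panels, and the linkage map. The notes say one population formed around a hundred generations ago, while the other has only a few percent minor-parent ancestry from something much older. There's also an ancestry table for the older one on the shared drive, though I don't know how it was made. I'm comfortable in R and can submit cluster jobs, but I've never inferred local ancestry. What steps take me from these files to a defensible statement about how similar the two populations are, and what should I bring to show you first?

Start by inferring ancestry the same way in both populations, using the old table only as a cross-check.

1. Confirm that the BAMs, panels and map share an assembly, then select sites that distinguish the parents.
2. Run Ancestry_HMM on read counts (ancestryinfer wraps it for swordtails), fitting admixture time separately for each drainage. Pilot one chromosome in 20 fish each.
3. Scale up and average minor-parent ancestry in 0.1, 0.5, 1 and 5 cM windows.
4. Run a second caller on the older population and keep the scales where the two agree. Old, short tracts are easily missed, which can make the drainages look different at fine scales.
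5. Calculate Spearman correlations between drainages, with block bootstrap intervals and circular shifts as the null. Repeat controlling for recombination and gene density.
6. Simulate both histories, since different ages and detection power limit the achievable correlation.

For Thursday, bring depth summaries, the pilot ancestry plots and whatever you can learn about the table's origin.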